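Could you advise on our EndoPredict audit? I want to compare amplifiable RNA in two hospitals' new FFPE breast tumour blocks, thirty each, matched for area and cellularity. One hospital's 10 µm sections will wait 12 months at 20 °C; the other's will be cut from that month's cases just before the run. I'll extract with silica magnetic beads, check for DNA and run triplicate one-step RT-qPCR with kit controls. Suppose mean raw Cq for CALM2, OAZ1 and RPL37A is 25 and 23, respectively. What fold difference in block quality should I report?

Two cycles corresponds to roughly fourfold less amplifiable RNA in the first hospital's samples, assuming near-perfect PCR efficiency. But what else separates the groups? One set will have spent a year as thin sections at room temperature, exposed to air and moisture, while the other will be freshly cut from recent blocks. RNA continues to fragment and oxidise under those conditions, faster than inside an intact block. A loss of a cycle or two is plausible, so storage could explain much or all of your gap, and it pushes in exactly that direction.

Would EndoPredict's normalisation rescue this? It helps the risk score, because target and reference transcripts tend to decline together and much of the loss cancels. You're comparing the raw Cq of the reference genes themselves, though, so nothing cancels. Matching cellularity, checking DNA and running kit controls won't correct it either. Since every stored section comes from one hospital, no analysis can separate hospital from storage.

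I'd collect blocks from both hospitals over the same period, cut them all just before extraction, and mix the hospitals across batches. Recutting the first hospital's year-old blocks would help, but would still leave a difference in block age.

From this design, you shouldn't report any fold difference in block quality. You could report only a roughly fourfold difference in amplifiable RNA between differently stored samples, with its cause unresolved.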